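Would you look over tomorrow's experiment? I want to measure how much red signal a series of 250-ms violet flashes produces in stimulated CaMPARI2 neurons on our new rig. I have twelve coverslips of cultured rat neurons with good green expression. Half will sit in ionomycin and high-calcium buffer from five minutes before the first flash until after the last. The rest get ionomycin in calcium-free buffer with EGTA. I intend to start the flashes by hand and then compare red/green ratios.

Starting them by hand is fine. You would need a precise trigger if each flash had to capture a fleeting response, such as a startle. In that case, light starting about 500-750 ms after the stimulus tends to label better than light at 250 ms, probably because calcium and the indicator's convertible state develop gradually. Experience with that delay is mixed, so try a range of onsets if you later move to brief stimuli.

Your cells spend five minutes in ionomycin before any light arrives, and they remain there throughout. Calcium is already high and the indicator has caught up, so there is no passing peak to aim for.

Measure the irradiance at the coverslip, and give both groups the same number and spacing of flashes. Alternate between conditions, keeping incubation times equal. Image with identical settings, exclude damaged cells, and subtract background from both channels. Then calculate red/green for each cell, average within each coverslip, and compare the groups with coverslips as your replicates.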